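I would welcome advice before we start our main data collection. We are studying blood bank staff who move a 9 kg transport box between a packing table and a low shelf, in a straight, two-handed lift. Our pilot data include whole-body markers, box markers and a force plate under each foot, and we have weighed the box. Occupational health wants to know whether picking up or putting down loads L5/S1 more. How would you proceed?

Put your effort into the handles, because both events happen while hands and furniture share the weight. Forces derived from box mass miss that sharing. They tend to push spinal peaks towards the ends of the move and raise them by up to roughly 25%. The excess varies between events, so it could reverse your answer.

1. Install a six-axis load cell in each handle, synchronised with the plates.
2. Use the box markers to express forces, moments and application points in the laboratory frame.
3. Apply these loads over the entire cycle, with no additional box mass.
4. Divide each move into quarters, and compare the peak in the first with that in the last.

Treat pilot peaks as tentative. For each trial, find the largest vertical pelvis residual, the force the software invents to balance the body, and require it to be under 5% of peak net external force. An acceptable whole-phase average is insufficient.

Not every group finds the same bias, so rerun several instrumented trials using box mass alone to see how far your pilot can be trusted.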